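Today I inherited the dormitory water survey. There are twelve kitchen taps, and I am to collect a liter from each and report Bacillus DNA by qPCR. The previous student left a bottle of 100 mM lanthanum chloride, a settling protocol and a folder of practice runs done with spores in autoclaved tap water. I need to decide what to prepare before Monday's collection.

The natural move is to copy the protocol, but its practice runs say little about my samples. Lanthanum that gathers cells well in autoclaved water may not concentrate them at all in fresh tap water. Setting the pH somewhere between 7 and 9 would not rescue it. What helps is bicarbonate, probably by supplying alkalinity, though that is unproven.

So I will dissolve 1.68 g of sodium bicarbonate in each liter (20 mM) before adding 2 mL of the stock (0.2 mM). After 20 minutes of mixing and 60 of settling, I will draw off 900 mL and homogenize the rest.

First I should rehearse on spiked, non-autoclaved dormitory water, in replicate at 0, 10 and 20 mM bicarbonate. For each layer I will multiply DNA concentration by volume, then divide the bottom amount by the sum. A tenth means no enrichment, and I want over 60%. That figure will apply only to the species I spike. Reporting cells per liter will also require recovery against a directly extracted spike.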